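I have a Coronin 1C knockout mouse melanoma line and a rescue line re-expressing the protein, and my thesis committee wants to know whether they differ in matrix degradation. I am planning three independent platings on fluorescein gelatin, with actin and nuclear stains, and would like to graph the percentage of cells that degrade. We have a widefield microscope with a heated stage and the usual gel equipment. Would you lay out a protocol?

That graph alone would probably suggest that the lines are alike, and they are not. Expect little change in the percentage, but roughly double the spots beneath each degrading knockout cell and upwards of triple the density of spots away from cells. Under-cell scoring misses the largest change, and pooling hides the difference between compartments.

1. Seed equal numbers of each line, thinly enough to leave open gelatin. Incubate both for 24 hours.
2. Process a coated coverslip without cells alongside them to estimate false spots.
3. Threshold the actin channel. Subtract the cell area from the field area to get the cell-free area, and classify each spot as underlying or outside.
4. Calculate 100 × cells with underlying spots ÷ all cells, then underlying spots ÷ degrading cells, then outside spots ÷ cell-free area.
5. Compare the last value with the blank. If it is no higher, under-cell counts cover the visible spots, though diffusely acting protease could escape notice.
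6. If the lines differ in distant activity, track them on the same gelatin, imaging every 10 minutes for 16 hours. If the line with more distant spots is faster, travel remains a confound. Similar speeds argue against extra travel, but stronger degraders could still leave more footprints.
7. Collect serum-free conditioned medium and run zymography and immunoblots, loading by cell count.
8. Deplete the candidate protease, here MT1-MMP, and repeat all three readouts. Most distant spots in the knockout require it.

These cells release vesicles carrying MT1-MMP, and distant spots stain for both the protease and the vesicle marker CD63. Vesicle delivery is therefore plausible, but footprints have not been excluded. Steps 7 and 8 test release and dependence without proving that released enzyme makes the spots.

Give your committee all three readouts with the blank, and present secretion only as a possible explanation.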